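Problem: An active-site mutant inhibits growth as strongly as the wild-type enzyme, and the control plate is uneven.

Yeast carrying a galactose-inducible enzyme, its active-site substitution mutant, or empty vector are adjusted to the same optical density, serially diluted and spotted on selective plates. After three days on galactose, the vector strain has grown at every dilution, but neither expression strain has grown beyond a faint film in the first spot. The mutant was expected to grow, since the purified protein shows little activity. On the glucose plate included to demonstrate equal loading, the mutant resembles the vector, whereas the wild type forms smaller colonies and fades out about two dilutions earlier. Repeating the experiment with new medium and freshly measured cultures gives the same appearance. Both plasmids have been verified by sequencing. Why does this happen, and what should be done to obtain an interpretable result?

Most likely, the mutant retains some activity and full induction saturates the assay. The glucose plate is the clue: smaller colonies suggest that even the trace of wild-type enzyme made under repression is harmful, since underloading would only reduce their number. An enzyme that potent could lose most of its activity and still stop growth when induced.

So treat glucose as the low-expression condition and score the strains there, using independent transformants. Poor growth of the wild type alone supports dependence on catalysis, provided the mutant protein is made at a similar level, which a western blot after brief induction will check. Equal inhibition on galactose does not contradict this.

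On galactose, the mutant could instead be toxic without catalysis, through substrate binding or aggregation. To confirm the result and distinguish this from residual activity:

- Titrate expression in glucose using the estradiol-responsive Gal4 regulator GEV, which works with the existing plasmids. Try 0 to 100 nM, and compare the strains where wild type is inhibited but the mutant grows.
- Test a second catalytic substitution combined with the first. Restored growth with unchanged protein on a western blot indicates residual activity. Persistent toxicity points to binding or aggregation, which a binding-defective mutant can help separate.
- If the wild type is hard to maintain, reduce the leak by moving from a 2-micron vector, if used, to a CEN plasmid or a single integrated copy.

Without GEV, try 2% galactose with 0.1 to 0.5% glucose, or a weakened promoter such as GALS. Use fresh transformants precultured in glucose, because suppressors accumulate quickly, and confirm loading by cell counts, since OD can mislead with sick cells. Report the glucose defect as a phenotype.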